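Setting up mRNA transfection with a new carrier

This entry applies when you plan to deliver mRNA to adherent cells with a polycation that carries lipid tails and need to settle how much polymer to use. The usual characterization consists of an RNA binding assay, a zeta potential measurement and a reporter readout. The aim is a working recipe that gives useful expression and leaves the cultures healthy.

1. Find the lowest polymer:RNA mass ratio that binds nearly all the RNA. Prepare it, its double and its quadruple at one RNA dose, because binding alone cannot identify a safe recipe. C14-PEI at ratio 4 and pH 7.4 encapsulates almost everything and reads about +40 mV, yet forms micron-sized aggregates.
2. Measure diameter after complexation and in medium, since charge will not reveal aggregation.
3. Measure viability, then your endpoint, with medium-only, untreated and polymer-only controls. Brightness can mislead: in adherent lung cancer lines, that C14-PEI preparation is both brighter and more toxic than ratio 8, probably because it aggregates. Other carriers need their own assessment.
4. If low ratios are larger and more toxic, add polymer first. Mixing C14-PEI at pH 5.4 also restores size and viability, but sacrifices more expression.
5. If every ratio aggregates or harms cells, change mixing conditions or dose and repeat.
6. Adopt the lowest ratio that stays dispersed, is well tolerated and meets your endpoint, even if it is the first one you tried.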